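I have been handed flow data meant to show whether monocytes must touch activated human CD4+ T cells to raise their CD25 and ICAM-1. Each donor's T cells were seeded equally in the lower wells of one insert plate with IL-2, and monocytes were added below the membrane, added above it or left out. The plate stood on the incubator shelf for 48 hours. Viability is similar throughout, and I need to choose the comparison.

Activated primary CD4+ T cells can lose surface CD25 and ICAM-1 when days of shaking are used to keep them apart, even in IL-2. Labs' findings are mixed, so anyone shaking cultures should check untreated cells against static ones. Here a membrane did the separating and the plate stayed still, so there is no agitation effect to account for. I will proceed as usual, dividing each coculture's marker intensity by that of T cells alone, then comparing the log2 ratios for mixed and separated wells within donors.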